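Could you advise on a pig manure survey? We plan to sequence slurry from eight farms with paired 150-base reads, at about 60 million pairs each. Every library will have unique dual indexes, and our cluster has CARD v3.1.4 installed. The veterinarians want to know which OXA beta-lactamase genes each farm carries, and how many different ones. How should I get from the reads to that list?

Reads hopping between farms' libraries would be the usual concern, but your unique dual indexes let you discard nearly all of those.

I would think harder about naming whole genes from small pieces. Whenever a catalogue lists the same thing more than once, a piece fits several entries equally well, and software that must choose one scatters the pieces among them. Counting names then tells you about the catalogue as much as the sample.

Your database release has such entries. OXA-33 (768 bp) and OXA-140 (705 bp) are shortened duplicates of OXA-4 (831 bp), in the OXA-1 family. I can't say whether your slurry contains OXA-4, but a farm that has it could be credited with two or three genes, each at a fraction of the true abundance. Calling them all OXA-1, the familiar member, would fix the count and get the name wrong.

So treat the first search as a list of leads. Align each top-hit reference against its whole family, comparing length as well as identity, and merge any entry wholly contained in a longer allele with that allele. If several alleles contain it, keep them all as candidates. Abundant hits to OXA-33 and OXA-140 make OXA-4 your candidate, even if it has few hits itself.

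Then assemble each farm separately, predict genes, and compare them with full-length references. Map the reads back and inspect the distinguishing positions, since assembly can hide a minority allele. List OXA-4 once, with the merged labels beside it, wherever the complete gene supports it.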